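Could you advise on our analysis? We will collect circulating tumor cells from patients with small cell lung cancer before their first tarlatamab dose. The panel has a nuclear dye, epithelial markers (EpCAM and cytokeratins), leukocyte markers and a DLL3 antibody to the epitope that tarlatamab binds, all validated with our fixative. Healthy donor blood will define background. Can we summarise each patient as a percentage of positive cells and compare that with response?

Whenever a single marker sorts samples, I ask whether a relevant variant could escape it. The standard DNA test for livestock-associated Staphylococcus aureus CC398, for example, misses an animal lineage in China that lacks the expected markers.

With DLL3, the concern arises when the stain recognises the cytoplasmic tail. Splicing can apparently alter that tail and spare the drug's site, so such negatives need extracellular staining and transcript checks before anyone calls the target absent.

Your antibody, however, shares the drug's epitope. A tail change that preserves that site preserves your stain's site too. Go ahead and divide DLL3-positive tumor cells by all tumor cells, then compare with response, reading low percentages as little detectable target on the sampled cells.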